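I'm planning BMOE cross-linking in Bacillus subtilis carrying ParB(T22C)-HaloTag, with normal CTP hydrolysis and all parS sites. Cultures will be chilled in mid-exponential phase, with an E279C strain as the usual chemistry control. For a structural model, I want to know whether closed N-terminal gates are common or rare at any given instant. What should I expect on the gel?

Snapshots of a short-lived state can badly understate the traffic through it. A tagged protein can deliver RNA into plant peroxisomes yet hardly show up there, possibly because it is removed after arrival. Likewise, ParB gates presumably reopen quickly through hydrolysis, so the cellular cross-link greatly understates chromosome association.

But that misleads only someone who uses the snapshot to infer something else. You want the standing population itself. If reopening makes closed gates rare, their rarity is your answer.

Expect a barely detectable T22C dimer alongside clear E279C cross-linking, indicating that closed gates are uncommon. Go ahead with 0.5 mM BMOE for 15 minutes on ice. Quench, label, run SDS-PAGE and divide the dimer signal by total ParB.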